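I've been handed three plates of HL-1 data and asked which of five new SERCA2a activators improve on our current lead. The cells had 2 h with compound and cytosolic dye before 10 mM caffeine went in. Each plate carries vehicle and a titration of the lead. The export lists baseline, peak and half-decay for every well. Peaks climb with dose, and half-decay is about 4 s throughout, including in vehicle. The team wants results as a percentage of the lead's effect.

These numbers arise when caffeine opens RyR2, the store empties into the cytosol, and the cell removes that calcium, mostly through sodium-calcium exchange. Peak height is a fair guide to loading provided that removal is comparable between wells.

I would distrust a reference that slowed removal, as CDN1163 can after this sort of incubation. Its lingering signal would swell the area and might lift the peak, making everything scaled to it look weaker. But my export shows the same half-decay for the lead, the new compounds and vehicle at every dose. That distortion is absent, so the requested scale is fine.

I'll subtract baseline from peak to get ΔF. Within each plate, I'll calculate 100 × (test ΔF − vehicle ΔF) / (maximal lead ΔF − vehicle ΔF), using the control means. Then I'll plot the dose responses and compare maxima, adding an EC₅₀ wherever the curve levels off. Anything that beats the lead by more than replicate scatter goes on my list for the usual ATPase confirmation.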